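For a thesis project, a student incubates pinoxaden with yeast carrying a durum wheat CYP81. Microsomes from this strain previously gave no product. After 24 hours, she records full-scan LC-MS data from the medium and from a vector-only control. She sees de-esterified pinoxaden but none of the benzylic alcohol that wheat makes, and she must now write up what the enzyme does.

In day-long yeast cultures, aryl methyl oxidation can reach the carboxylic acid and leave no detectable alcohol.

**Which ion should she check first?** She should extract the acid at m/z 347.160, require it to exceed the control, and confirm it by fragmentation.

**Why might yeast reductases fail to preserve the alcohol?** They recycle the aldehyde, but effectively irreversible acid formation drains both compounds.

**Do the blank microsomes settle the matter?** They do not. Microsomes and cells can each miss activity that the other reveals, so both must be negative, with the acid included in the search.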